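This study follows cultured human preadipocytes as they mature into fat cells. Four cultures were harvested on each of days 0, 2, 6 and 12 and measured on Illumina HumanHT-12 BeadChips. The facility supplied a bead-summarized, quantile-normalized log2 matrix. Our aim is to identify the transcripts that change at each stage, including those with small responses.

Model fitting will wait until we have checked for intensity-dependent bias. Matching the arrays' distributions does not guarantee its absence, particularly when induction and repression are unequal, and it can make many stable transcripts appear regulated.

We will draw difference-versus-average (MA) plots with lowess trends for each day against day 0. Each array will also be plotted against a reference r, the per-probe mean with 25% trimmed from each tail.

Tilted or curved trends will trigger correction. Starting with N noncontrol probes, we will run four cycles of ranking within arrays and deleting the (N − 5000)/4 probes whose ranks vary most across all sixteen samples. For each array's values x, lowess with span 0.25 will model x − r against (x + r)/2 on the final 5,000 probes only, sparing real differentiation signals. The curve will be interpolated and subtracted at every probe before testing.

Support for this procedure comes from Affymetrix data and simulations, so we will verify that it flattens our plots and reduces replicate variance, and will report both gene lists.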